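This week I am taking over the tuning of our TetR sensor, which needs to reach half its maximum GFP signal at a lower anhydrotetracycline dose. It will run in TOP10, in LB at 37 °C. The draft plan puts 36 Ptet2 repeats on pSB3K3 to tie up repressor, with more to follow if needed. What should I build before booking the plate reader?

I should build bare tetO arrays in several lengths and keep the shortest that does the job. The draft treats sites as equivalent wherever they sit, but intact promoters make weaker decoys than bare operators at the same operator count. Nor can I translate its 36 repeats into a bare array with a fixed multiplier.

My inserts will have varied spacers of 10–30 bp, no sigma factor binding elements and a terminator at the downstream end. At roughly ten plasmids per cell, 8, 16, 32 and 64 operators will supply about 80–640 sites.

I am dropping the idea of adding repeats indefinitely. The half-maximal dose falls over the first few dozen, but I cannot count on that continuing. More sites mean more GFP without inducer and less fold induction, and a few hundred can erase the useful response.

I will judge midpoint and leak together, using empty pSB3K3 as the reference because the backbone can affect output too. I am booking the reader for five dose-responses, covering those four arrays and the control.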